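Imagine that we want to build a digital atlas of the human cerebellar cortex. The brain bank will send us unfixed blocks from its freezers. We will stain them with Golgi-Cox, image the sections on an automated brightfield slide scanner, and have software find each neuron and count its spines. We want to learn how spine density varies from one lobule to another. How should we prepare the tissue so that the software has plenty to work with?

In this tissue, the temperature of the staining jar largely determines how many neurons you get to see. A month near freezing shows about four times as many as a month on the bench. At body temperature, the spines all but fail to stain. Yet the warm sections contain a few beautifully long dendrites, so you might approve them and send them to a scanner that can only record what was stained.

Why does cold help? Perhaps it slows autolysis, or perhaps it changes how the deposits form. We can use it without settling that.

So thaw your blocks, slice them 3 mm thick, and cover them with 1% mercuric chloride, 1% potassium chromate and 1% potassium dichromate, taking the precautions these poisons require. Keep the jar dark and surrounded by ice water. Give it fresh solution on days 1, 8, 15, 22 and 28. Don't stop halfway, because by day 15 you have the neurons but fewer spines and branches.

You will give up some dendritic reach, about 30% relative to 37 °C. For a spine atlas, make that trade and leave the slabs on ice for 30 days.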